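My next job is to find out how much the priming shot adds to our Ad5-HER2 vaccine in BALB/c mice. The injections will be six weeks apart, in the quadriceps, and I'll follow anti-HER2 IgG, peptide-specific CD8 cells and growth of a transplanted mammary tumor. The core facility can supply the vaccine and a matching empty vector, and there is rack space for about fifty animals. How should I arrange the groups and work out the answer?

My instinct is to replace the prime with empty vector, but that injection has its own consequences. One exposure to Ad5 can be enough to lower a mouse's CD8 response to a later Ad5 vaccine, and antibodies usually suffer too. I would probably be counting harm to the controls as benefit from the prime. The main comparator has to get buffer first.

First, I'll randomize the mice four ways. A gets HER2 vaccine both times, B gets buffer and then vaccine, C gets empty vector and then vaccine, and D gets only buffer. The two kinds of vector prime will be matched by particle count.

Next, I'll collect blood for IgG and CD8 cells at week eight, two weeks after the second shot, and sample again at the end. All four groups get tumors, with D showing me unprotected growth.

Then comes the arithmetic, using logs for titers. A−B answers my question about everything the prime adds. C−B tells me what the vector alone does, and A−C tells me what including HER2 adds to that. Those two pieces sum to A−B.

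Finally, I'll put a confidence interval and a two-sided test on C−B for each readout. Labs disagree even on similar schedules, so I can't borrow a value. There is also the unexplained case of CB6F1 mice, whose binding antibodies to Friend virus antigens go up after prior Ad5 even when CD8 responses vanish. IgG therefore can't vouch for T cells or tumor control. If C fares worse than B, the empty-vector comparison inflates the benefit, and if it fares better, that comparison shrinks it. A narrow interval around zero clears only that readout, and only if the values are detectable.

I'll book four groups and write A versus B into the protocol as the primary comparison.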